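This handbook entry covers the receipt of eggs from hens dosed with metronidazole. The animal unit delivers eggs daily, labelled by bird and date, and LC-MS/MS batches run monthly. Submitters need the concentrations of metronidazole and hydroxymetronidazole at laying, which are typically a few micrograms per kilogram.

1. Homogenise and assay a portion on arrival to establish a baseline.
2. Freeze single-use aliquots at −20 °C that day. Both residues withstand a month frozen, whereas most of each disappears in a refrigerator.
3. If a month at 4 °C is unavoidable, multiply starting metronidazole by 0.40 and hydroxymetronidazole by 0.25. Select a method and calibration reaching well below both estimates, or positive eggs may appear negative.
4. Recheck stored aliquots early against the baseline, because these factors have little evidence behind them and serve only for planning.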